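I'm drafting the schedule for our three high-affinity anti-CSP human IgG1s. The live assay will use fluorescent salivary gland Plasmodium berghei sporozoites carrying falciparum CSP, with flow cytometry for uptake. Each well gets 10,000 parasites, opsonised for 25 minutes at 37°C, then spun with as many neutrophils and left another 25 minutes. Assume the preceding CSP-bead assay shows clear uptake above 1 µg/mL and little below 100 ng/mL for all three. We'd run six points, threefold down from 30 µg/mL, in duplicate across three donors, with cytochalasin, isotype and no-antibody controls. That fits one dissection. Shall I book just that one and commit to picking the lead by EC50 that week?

Six threefold steps from 30 µg/mL end at about 120 ng/mL, which neatly spans the rise on beads. Even there, though, the series barely reaches the lower plateau, and I need to consider what the antibody does to a living sporozoite besides marking it for uptake.

A bead holds its antigen still. A sporozoite carries a dense coat of repetitive CSP and sheds it, particularly when antibody crosslinks it. During 25 minutes at 37°C, high-affinity IgG could strip that coat, agglutinate the parasites or damage them enough to leak their fluorescent protein. Each effect could distort or reduce measured uptake at the upper doses, possibly most for the best binder. Meanwhile, avid binding to the repeats could make uptake saturate well below the bead threshold. The planned window might therefore show a flat or falling response, from which no meaningful EC50 could be fitted.

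The spin promotes surface attachment as well as engulfment, and sporozoites can enter cells actively. Cytochalasin helps identify attachment, although it inhibits parasite motility too. The isotype and no-antibody wells cover basal entry and uptake encouraged by salivary gland debris. I am reasonably content with those controls, but none reproduces damage caused specifically by anti-CSP binding. Three donors address Fc receptor variation, yet all would share a misplaced dose range.

The series already takes 108 wells and over a million parasites before controls, so there is probably little room to extend it. The bead range might transfer, but I would not stake the selection date on that.

I would book two dissections and leave the lead decision until after the second. The first would test all three antibodies with one donor, in tenfold steps from 30 µg/mL to 0.3 ng/mL, with the existing controls and attention to free parasite counts and brightness. If uptake rises to a plateau, I would centre the three-donor series on that rise. If it peaks and falls, I would sample the ascending limb and rank by the concentration reaching a common uptake level instead of EC50.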